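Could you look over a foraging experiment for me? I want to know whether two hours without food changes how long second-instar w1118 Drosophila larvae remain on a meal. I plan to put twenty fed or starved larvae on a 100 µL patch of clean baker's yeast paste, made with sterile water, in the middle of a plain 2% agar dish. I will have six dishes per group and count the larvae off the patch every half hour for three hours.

Your design will do the job. Plain agar becomes a problem when you are testing escape from live, stationary-phase Ecc15 bacteria, because larvae leave that contaminated food on LB or apple agar and stay on it on plain plates. Your patches contain only yeast, so there is no bacterial avoidance for the plate to conceal.

Match the larvae for age, run fed and starved groups together, and treat each dish as one replicate when you compare the fractions off the food. Go ahead on plain agar as planned.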